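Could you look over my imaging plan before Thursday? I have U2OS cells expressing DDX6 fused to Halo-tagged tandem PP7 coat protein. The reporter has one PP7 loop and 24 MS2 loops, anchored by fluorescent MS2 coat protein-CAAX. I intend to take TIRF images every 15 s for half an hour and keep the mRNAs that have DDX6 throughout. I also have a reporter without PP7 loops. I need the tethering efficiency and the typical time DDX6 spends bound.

Your selection would throw away nearly every functional reporter. Even with nanomolar affinity, the coat protein occupies a loop for only around 3.6 s before leaving, and others follow. Expect DDX6 to be present intermittently. I would book two sessions.

In the first, establish efficiency. Stain with about 100 nM far-red Halo ligand and acquire both channels every 2 s for 5 min (protein 500 ms, RNA 300 ms). One colocalisation lasting at least 8 s makes an mRNA positive. Use cells with more than 15 mRNAs. Roughly half should qualify, and your loopless control should be near zero.

In the second, time the visits, because DDX6 could alter them. Stain with about 1 nM ligand and take 100 ms exposures every 0.3 s or faster. Bridge as little as possible, drop the 8 s requirement, and fit the durations with allowance for missed short events and truncation.

Repeat that session at several laser powers and with a tenfold weaker loop. If only the mutation appreciably shortens visits, protein loss from a visible RNA reflects release.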